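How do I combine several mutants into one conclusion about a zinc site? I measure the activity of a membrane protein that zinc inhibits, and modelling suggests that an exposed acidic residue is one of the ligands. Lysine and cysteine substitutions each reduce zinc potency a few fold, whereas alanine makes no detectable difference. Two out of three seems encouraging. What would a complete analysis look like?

Those three results do not get equal votes. Alanine asks whether the native side chain is needed, and your answer is no. The others introduce new chemistry. Lysine can repel zinc from a distance and cysteine can supply a new contact, so both can alter inhibition at a position that does not normally bind the metal.

Begin by finding the residue in models of all available conformations. Record which domain carries it, whether water reaches it, and which other candidates lie nearby.

Next, check that each mutant has adequate surface expression and activity, and set aside any that do not. If the residue is aspartate, add glutamate to test length. Histidine is another option, but its bulk may keep the protein from the surface.

Collect curves from submicromolar to millimolar zinc. Include wild type and a mutant missing an essential ligand, which reveals the low-affinity background. Fit each with one component and then with two:

v/v0 = f/(1 + [Zn]/K1) + (1 − f)/(1 + [Zn]/K2).

The left side is activity divided by zinc-free activity. K1 and K2 are the high- and low-affinity IC50 values, and f is the share inhibited through the high-affinity site. Give both K1 and f, as weaker potency can accompany deeper inhibition. A single component may mean either site loss or complete inhibition through the site, so consult the background control. None of these parameters measures binding directly.

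The work most likely to change your conclusion comes next. Assume the model could be wrong, mutate the other candidates, and look for a zinc-bound structure in which to measure their distances. Start any simulations without imposed zinc bonds, and do not treat stability as proof.

Meanwhile, call the contact doubtful. It is not excluded, because some sites still bind zinc with a ligand missing. Experience differs among labs, so confirm how yours behaves before assigning or discarding the residue.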